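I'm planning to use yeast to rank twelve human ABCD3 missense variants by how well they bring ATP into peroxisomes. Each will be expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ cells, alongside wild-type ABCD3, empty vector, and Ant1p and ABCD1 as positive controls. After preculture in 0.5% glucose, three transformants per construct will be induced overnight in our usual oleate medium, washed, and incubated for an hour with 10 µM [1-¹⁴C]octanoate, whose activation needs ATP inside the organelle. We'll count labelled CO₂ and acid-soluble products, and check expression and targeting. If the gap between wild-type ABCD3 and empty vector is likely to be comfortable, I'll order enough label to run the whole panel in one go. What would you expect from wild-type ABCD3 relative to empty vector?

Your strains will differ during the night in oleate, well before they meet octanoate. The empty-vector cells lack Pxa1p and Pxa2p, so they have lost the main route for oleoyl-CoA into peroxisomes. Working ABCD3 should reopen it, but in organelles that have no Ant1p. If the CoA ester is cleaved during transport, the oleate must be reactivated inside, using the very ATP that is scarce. More directly, can ABCD3 bring in much ATP while it is occupied with oleoyl-CoA? Two cargoes that share a transporter are liable to compete, and your medium provides an abundant supply of one of them. The cells will carry oleate and its esters through the wash, so the interference could last into the assay. Wild-type ABCD3 may well look the same as empty vector under these conditions, leaving you nothing to rank.

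Taking the fatty acid away addresses both that competition and any ATP spent on reactivation. I would move the overnight culture to ethanol medium with no oleate or Tween 80, where CTA1 is derepressed, although expression may be lower. Good rescue by Ant1p or ABCD1 would be no reason to stay with oleate, since the first does not carry acyl-CoA and the second favours longer chains.

Buy only enough label for now to compare wild-type ABCD3 with empty vector after growth in each medium. If ethanol opens a gap well beyond the variation among transformants, order the rest and run the panel on ethanol.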